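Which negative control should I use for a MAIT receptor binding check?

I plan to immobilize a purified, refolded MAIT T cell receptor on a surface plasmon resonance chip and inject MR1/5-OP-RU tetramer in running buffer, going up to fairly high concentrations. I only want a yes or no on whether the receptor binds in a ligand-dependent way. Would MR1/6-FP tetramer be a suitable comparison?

Yes, use MR1/6-FP tetramer at the same concentrations as the 5-OP-RU tetramer. It supplies the same MR1 and streptavidin scaffold with a different ligand, which is the comparison you need. Buffer alone would not control for binding to that scaffold.

The occasion for extra care with this reagent is a T cell activation assay in which dendritic cells receive high doses. There it can elicit IFN-γ despite being silent when plate-bound, although that is documented only qualitatively and for one clone. Your chip carries purified protein and reports binding. With no presenting cells or responding T cells, that concern doesn't apply.

Follow ordinary practice. Pass both tetramers over the receptor surface and a reference surface, include buffer injections, and subtract the reference and buffer signals. Make sure the surface returns to baseline between samples, since multivalent reagents can dissociate slowly. If MR1/5-OP-RU gives a clear signal and matched MR1/6-FP gives little or none, conclude that your receptor binds in a ligand-dependent way.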